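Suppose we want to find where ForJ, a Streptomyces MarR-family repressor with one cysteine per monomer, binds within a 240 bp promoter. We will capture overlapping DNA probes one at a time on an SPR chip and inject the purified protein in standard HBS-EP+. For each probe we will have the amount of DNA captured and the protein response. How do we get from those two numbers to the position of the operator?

SPR reports mass at the surface. The captured DNA response divided by probe mass is therefore proportional to the number of probes. Placing one dimer on each, and correcting for the different responses of DNA and protein, gives:

Rmax = captured DNA response × (dimer mass/probe mass) × 0.78.

The late, reference-subtracted signal then becomes %Rmax = 100 × response/Rmax.

This quantity locates an operator only if probes containing it respond more than probes lacking it. Oxidized ForJ breaks that condition, giving very strong signals on every probe, and HBS-EP+ contains no reductant. Disulfide-linked multimers might inflate the response, but that explanation is unproven, so it supplies no correction factor. Rescaling all the probes alike would not reveal a site anyway.

The contrast must be restored in the experiment, and ForJ shows its specific sites with reductant. Add fresh 1 mM DTT to both running and dilution buffers from the first screen. Inject 10, 100 and 1,000 nM protein, calculate %Rmax, and align the positive probes to find their shared site.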